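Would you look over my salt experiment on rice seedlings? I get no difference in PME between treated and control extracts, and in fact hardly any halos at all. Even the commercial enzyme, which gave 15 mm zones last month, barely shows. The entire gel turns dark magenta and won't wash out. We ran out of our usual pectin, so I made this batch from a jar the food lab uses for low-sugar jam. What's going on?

The jam pectin is almost certainly the problem. Pectin for low-sugar jam is low-methoxyl, and often amidated, so that it sets with calcium. Your assay needs highly methylesterified pectin, which binds little ruthenium red until PME exposes its carboxyl groups. This batch already has plenty exposed, so the whole gel stains and the enzyme can add little contrast. That explains the commercial enzyme failing too, and more washing won't rescue it.

Get citrus or apple pectin with a stated degree of esterification, ideally 85% or more. A good starting gel is 0.1% pectin and 1% agarose in citrate phosphate buffer at pH 6.5 to 7. Avoid prolonged heating once the pectin is in, as it degrades and loses esters near neutral pH. Incubate loaded plates in a humid box for about 16 hours at 30°C, stain with 0.05% ruthenium red for 30 to 45 minutes, and rinse with water. Regular jam pectin is a poor stopgap because it is less esterified than you want and usually blended with sugar and acid.

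Before using more rice extract, run one plate with a dilution series of commercial enzyme, boiled enzyme and buffer alone. You should see a pale background and zones near 15 mm at your usual dose. If the background is pale but the zones stay small, check the buffer pH and try fresh enzyme.

These plates tell you nothing yet about the salt effect. Keep the tissue or aliquoted extracts at -80°C, then rerun at equal protein and volume, with treated samples, controls and standards on each plate. Extract with 500 mM KCl to release wall-bound PME without adding NaCl to your controls. Convert diameters to activity using the standard curve, since diameter follows the logarithm of activity and a small change can mean a sizeable difference.

Even on good plates the extracts may look alike, because salt can stimulate existing PME, an effect lost on extraction. To see whether this holds in rice, compare each extract's halos on gels with and without 100 mM NaCl, including boiled controls. Then check the seedlings themselves by dot-blotting their pectin with the 2F4 antibody, where a stronger signal after salt indicates de-esterification.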